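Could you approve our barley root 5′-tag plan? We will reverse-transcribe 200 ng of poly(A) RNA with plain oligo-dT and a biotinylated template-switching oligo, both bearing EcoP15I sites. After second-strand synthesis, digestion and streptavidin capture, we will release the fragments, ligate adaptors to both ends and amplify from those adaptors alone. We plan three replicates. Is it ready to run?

Yes, though it resembles a design that I would change. An enzyme meant to alter one molecule may also alter others, creating imitations of the product. Here, reverse transcriptase may copy to the primer's free end and switch there. That explanation is untested, but in libraries amplified from a handle unique to the switching oligo, adding 5′ biotin-TEG to the primer does suppress primer-containing byproducts.

That remedy relies on PCR rejecting the poly(A) ends that then bind the beads. Your PCR accepts anything with ligated adaptors, so capture is your only selection for 5′ ends. A biotinylated primer would let 3′ fragments straight into the library. Keep biotin on the switching oligo alone, leave the oligo-dT plain, and run your three replicates as written.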